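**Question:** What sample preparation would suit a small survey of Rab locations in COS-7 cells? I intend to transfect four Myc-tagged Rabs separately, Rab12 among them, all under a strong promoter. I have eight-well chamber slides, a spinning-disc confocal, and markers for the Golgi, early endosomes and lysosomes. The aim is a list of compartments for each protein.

**Best answer:** Think about where each protein spends its time off duty. You want to map bound molecules, but identical ones, carrying the same tag, are dissolved in the surrounding fluid. Any treatment that locks everything in place turns those into permanent background, and a structure is visible only if it rises above that background.

For overexpressed Rab12 in HeLa, the cytosolic share can be enough to hide the Golgi, with either an N- or a C-terminal tag. For COS-7 and your other Rabs that is only a suspicion, but the error would run towards lists with compartments missing. Detergent after fixation won't help, because the soluble protein is crosslinked by then.

I would pilot an extraction before fixation. Wash the live cells twice with chilled acetate buffer (110 mM potassium acetate, 20 mM HEPES pH 7.2, 2 mM magnesium acetate). Treat for 5 minutes on ice with 40 µg/mL digitonin, which preferentially opens the cholesterol-rich plasma membrane. Follow with one wash, 5 minutes in 5× buffer and a last wash, then 4% paraformaldehyde for 15 minutes.

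Not every lab sees a benefit, so give each Rab an unextracted well for comparison, and include untransfected cells. Use less digitonin if the markers deform. If a Rab disappears altogether, the salt may have stripped it, so repeat with 1× buffer replacing the 5×.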